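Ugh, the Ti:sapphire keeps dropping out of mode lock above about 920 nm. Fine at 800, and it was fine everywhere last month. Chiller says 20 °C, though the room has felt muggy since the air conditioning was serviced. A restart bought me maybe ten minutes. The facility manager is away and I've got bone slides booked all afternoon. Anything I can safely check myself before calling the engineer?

Humidity is my best bet. Water vapor absorbs strongly from about 920 to 980 nm, which can break mode lock there while leaving 800 nm untouched.

Check the room with a hygrometer, ideally aiming below about 40 to 45%, and run a dehumidifier if you can borrow one. If the laser has a nitrogen purge, check the supply and restore the flow given in the manual, allowing up to an hour to help. If it's sealed, look at the humidity reading or purge status in the software, since the drying cartridge may be spent. Recovery above about 990 nm, if yours tunes that far, strongly suggests water.

Next, compare output power with last month's. A drop across the range points toward alignment, dirty optics or the pump, which need the engineer. Check the chiller's water level and flow too, and whether a vent now blows onto the table. Leave the laser cover on.

For this afternoon, try 880 to 900 nm, which works well for SHG, GFP and calcein. Make sure your SHG filter passes half the new wavelength, and don't pool intensities across wavelengths. If drying doesn't help by tomorrow, send the engineer your readings, and ask facilities to recheck the air conditioning either way.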